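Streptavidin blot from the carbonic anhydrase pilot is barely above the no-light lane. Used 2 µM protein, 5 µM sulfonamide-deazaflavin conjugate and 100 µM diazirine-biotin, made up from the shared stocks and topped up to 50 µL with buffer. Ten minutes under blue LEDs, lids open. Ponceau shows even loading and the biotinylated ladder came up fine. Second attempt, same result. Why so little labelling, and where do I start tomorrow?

My best bet is that too little diazirine is being activated, since the ladder and Ponceau largely clear detection and transfer. Weak or poorly matched light comes first, because deazaflavin absorbance falls steeply towards 470 nm. Next come a degraded shared stock, then quenching by oxygen or buffer components such as DTT, azide, Tris or HEPES. Poor binding is less likely, unless the enzyme is old or has lost its zinc.

Tomorrow, exchange the protein into plain PBS and preincubate with conjugate for 20 minutes in the dark. Keep DMSO to about 2%, since dilute stocks can add a lot to 50 µL, and illuminated deazaflavin oxidises DMSO and decomposes faster as a result. Use a lamp at 450 nm or slightly shorter, a few centimetres away, with a fan. Compare shared and fresh stocks at 10 and 30 minutes, and include a capped, argon-flushed tube. Keep your dark control, and add a tube with 100 µM acetazolamide, which should suppress specific labelling.

Also give protein plus the shared probe ten minutes at 365 nm, which activates the diazirine directly. A band there but none under blue light points to the lamp or conjugate, while no band makes the probe suspect. Rescue by fresh stocks or argon gives you the fix directly.

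If everything stays faint, check diazirine consumption by LC-MS without protein. Good conversion would point to binding or linker geometry, so try fresh enzyme, then 250 µM probe, then another linker length.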